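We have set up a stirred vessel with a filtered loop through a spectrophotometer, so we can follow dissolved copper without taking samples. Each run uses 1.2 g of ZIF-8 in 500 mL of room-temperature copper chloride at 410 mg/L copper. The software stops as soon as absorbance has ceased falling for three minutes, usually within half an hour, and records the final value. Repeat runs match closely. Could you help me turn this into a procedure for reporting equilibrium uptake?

Turn off the automatic stop and record for 24 hours. A trace is briefly flat at a minimum, so your software cannot tell a turning point from equilibrium. ZIF-8 can take up copper fast and then let part of it go, apparently because it binds weakly while its framework breaks down. Matching runs would simply reproduce the same peak, and excess solid is no safeguard. Under conditions like yours, settled uptake may be about 20–25% below the half-hour value. Findings vary among laboratories, so measure this in your vessel instead of applying a correction factor.

1. Calibrate with standards in a matching solution. Verify a few early and late readings by elemental analysis of promptly filtered samples, since fine particles and changes in copper complexation can affect absorbance.
2. Log every minute for two hours, then hourly, in replicate runs.
3. Inspect concentration against time. If it bottoms out and then climbs by more than the variation between runs, copper is being released.
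4. Convert readings with q = (C₀ − Cₜ)V/m. Here C₀ is 410 mg/L, Cₜ is the current concentration, V is 0.500 L including the loop, and m is the original 1.2 g. Complete removal would give 171 mg/g, which is merely an upper limit.
5. Average the late readings once several in succession agree within error, and report that as equilibrium uptake. Give any maximum separately as transient uptake.
6. If uptake declines, distrust any pseudo-second-order fit the software offers. The equation t/q = 1/(kqₑ²) + t/qₑ, with rate constant k and equilibrium uptake qₑ, cannot describe release. A curved plot of t/q against t is a warning.
7. Compare diffraction patterns of the starting and recovered solids. Weigh and digest the latter to balance copper and zinc. If a new phase has formed, assign the plateau to it.

Finally, label your existing results with their stopping times, and compare them with published values only at similar contact times and copper-to-sorbent ratios.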